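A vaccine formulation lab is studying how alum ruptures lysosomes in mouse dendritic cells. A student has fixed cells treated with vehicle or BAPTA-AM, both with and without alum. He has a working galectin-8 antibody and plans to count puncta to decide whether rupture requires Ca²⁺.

**1. Which stain must he add first?**

He needs galectin-3. He should count its compartments per cell regardless of galectin-8, subtract alum-free baselines, and compare treatments.

**2. Why is his original antibody insufficient?**

BAPTA-AM can intercept the local Ca²⁺ signal that recruits galectin-8, making ruptured lysosomes look intact. Galectin-3 recruitment survives. This is unconfirmed for alum, so he should separately score the share of galectin-3-positive compartments bearing galectin-8.

**3. Would equal galectin-3 counts prove equal damage?**

No, because galectin-3 mainly detects extensive rupture. Release of preloaded dextran can test for smaller leaks.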